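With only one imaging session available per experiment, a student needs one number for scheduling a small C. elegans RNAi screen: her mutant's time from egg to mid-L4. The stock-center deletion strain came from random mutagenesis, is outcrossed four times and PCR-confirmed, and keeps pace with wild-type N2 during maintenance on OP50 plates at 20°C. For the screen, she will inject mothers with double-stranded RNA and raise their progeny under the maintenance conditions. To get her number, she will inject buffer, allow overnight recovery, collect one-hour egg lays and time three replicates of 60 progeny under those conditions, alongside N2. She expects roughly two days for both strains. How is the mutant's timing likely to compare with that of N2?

Let's see whether anything would separate the two strains here. Random mutagenesis leaves extra mutations, and four outcrosses won't remove them all, especially near the deletion. The PCR only confirms the deletion itself. But whatever this strain still carries, it already keeps pace with N2 on OP50 at 20°C, and those are the conditions she'll use. Routine maintenance could hide a lag of a few hours, though that is just what her timed lays will pick up.

Then there's the injection, which wounds the mother and could disturb her first few eggs. She allows overnight recovery, treats N2 alongside, and will inject mothers in the screen too, so any lingering effect of the needle or buffer belongs in her number. If stressed mothers retain eggs and lay them slightly older, that also carries over to the screen.

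What about the RNAi method? Feeding would bring different bacteria, antibiotic and inducer, any of which might expose a mutant's sensitivity. Because she's injecting, the food and plates stay the same. Particular double-stranded RNAs may slow development, but that would be a result of the screen, and no single baseline could anticipate it for every target.

As for precision, a one-hour lay is tight compared with an L4 stage lasting roughly ten hours. Mid-L4 is a narrower window, but three replicates of 60 should locate its center well enough to book a session and show how much it moves between runs. If the true figure is a few hours past 48, she'll be using her measured value anyway.

So I can't find anything that would make the mutant behave differently from how it does in maintenance. I'd expect it to reach mid-L4 at about the same time as N2, roughly two days after laying, and she should go ahead as planned.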